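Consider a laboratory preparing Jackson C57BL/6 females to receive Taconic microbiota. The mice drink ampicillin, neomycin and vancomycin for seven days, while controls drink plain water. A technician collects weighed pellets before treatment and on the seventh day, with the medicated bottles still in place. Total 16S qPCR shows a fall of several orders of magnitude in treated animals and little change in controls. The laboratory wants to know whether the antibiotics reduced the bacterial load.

The customary measurement is total 16S copies, and its limitation is that it does not identify the bacteria counted. This causes errors after antibiotics are withdrawn. Survivors can restore the total in about four days without any transplant, so a normal value cannot show that a donor community has established.

Here the pellets were collected during treatment, before any donor material was given, and the question concerns quantity alone. There are no donor and native populations to tell apart. Total 16S qPCR is therefore the appropriate assay, and the analysis proceeds in the ordinary way.

1. Confirm that all pellets were extracted by the same procedure, with extraction blanks alongside them.
2. Check that replicate wells agree and that the standard curve covers the sample readings. Inspect the no-template controls for background.
3. Assay a dilution of representative extracts to make sure that low readings are not caused by inhibition.
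4. Calculate copies per gram as copies per reaction × dilution factor × (elution volume / template volume) / pellet mass in grams.
5. For each mouse, calculate the log reduction as log10(baseline copies per gram / day-seven copies per gram). Where the final reading is below the quantification limit, use that limit and report the reduction as a minimum.
6. Compare the reductions with those of the plain-water controls. Inspect them by cage as well, because cage mates share a bottle.

If these checks pass, the laboratory can report that the antibiotics greatly reduced faecal bacterial load. No sequencing is required for that conclusion, although it does not imply that the gut is sterile. The mice can move on to a day of plain water and then to the transfer. Whether the Taconic community subsequently establishes is a separate question, to be answered from the composition of later samples.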